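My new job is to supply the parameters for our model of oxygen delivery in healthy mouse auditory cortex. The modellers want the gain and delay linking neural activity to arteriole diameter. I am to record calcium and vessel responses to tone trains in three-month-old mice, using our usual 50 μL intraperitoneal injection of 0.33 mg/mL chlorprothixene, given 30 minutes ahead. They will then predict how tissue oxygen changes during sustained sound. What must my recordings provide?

Every oxygen prediction will inherit my gain, which is essentially dilation divided by calcium response. Our usual injection severely cuts the numerator and barely touches the wide-field denominator. I could hand over a gain that is far too low, with convincing calcium traces attached. Those traces wouldn't even vouch for the neurons, since they hide substantially weaker cell body responses.

I can't rescale afterwards. Example recordings show the loss without pinning down how big it tends to be, and these drugs don't give the same results in every lab. I need my own comparison.

First, I'll habituate a few mice to head fixation and map arterioles that I can relocate.

Second, I'll play identical tone trains on separate days with the mice awake, under chlorprothixene and under 1% isoflurane. I'll watch that concentration, because above about 1.5% vascular responses tend to fade. If we would premedicate with chlorprothixene before the gas, that needs its own session, as its effect on dilation is an open question. Should the pair blunt dilation, I'll try dropping the premedication first.

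Third, I'll measure each vessel's resting diameter, its peak change as a fraction of rest, and its time to peak. I'll log running in the awake sessions, since movement can alter the signals too.

Fourth, I'll compare each vessel with itself. If chlorprothixene preserves the awake response here, we can keep it. If it alone suppresses dilation, isoflurane is the option for mice that can't be awake. If both do, that leaves awake imaging or piloting something else.

Isoflurane wouldn't really serve these modellers, though. Its dilation is larger, later and more widespread, and neuronal responses change too, so both parameters would describe an anaesthetised brain. They want normal physiology. I'll plan on awake recordings, fit gain and delay from trials without running, and pass on those values.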